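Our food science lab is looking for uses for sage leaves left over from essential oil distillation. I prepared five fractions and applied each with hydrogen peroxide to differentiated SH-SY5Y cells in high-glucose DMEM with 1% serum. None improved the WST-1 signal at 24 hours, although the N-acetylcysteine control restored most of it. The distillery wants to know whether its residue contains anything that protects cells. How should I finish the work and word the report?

For now, you can say only that you detected no protection in this medium at this injury level. Sage contains carnosic acid, which can appear inert in DMEM with 1% serum yet protect in Neurobasal. N-acetylcysteine rescues in both, so it cannot vouch for your negatives.

Repeat the assay with a second set of plates, transferred one day beforehand to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Find peroxide doses that damage both sets equally, as your present dose may be about twice as damaging in Neurobasal. Establish each fraction's tolerated range in each medium, then add closely spaced dilutions along with peroxide for 24 hours. Run 5 µM pure carnosic acid beside 1 mM N-acetylcysteine.

Measure LDH too, and include cell-free wells, because plant phenolics can distort these assays. Express rescue as a percentage of each medium's own gap between injured and uninjured controls, and test the fraction-by-medium interaction. The evidence concerns a single pure compound, so your paired plates must show whether it extends to extracts.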